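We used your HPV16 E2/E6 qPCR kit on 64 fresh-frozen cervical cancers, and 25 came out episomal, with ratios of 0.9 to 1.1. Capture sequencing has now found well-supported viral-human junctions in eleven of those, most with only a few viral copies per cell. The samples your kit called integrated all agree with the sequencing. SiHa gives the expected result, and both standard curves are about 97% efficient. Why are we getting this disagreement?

Most likely those eleven tumors carry integrated virus that has kept the stretch of E2 the kit amplifies. The assay detects integration only when a break or deletion interrupts that target, so a break in E1, L1, L2 or elsewhere in E2 can leave the ratio at 1. I would trust the junctions. Your SiHa result and standard curves show that the qPCR is working, but a normal ratio means only "no E2 disruption detected."

The next possibility is a short tandem array of integrated genomes, which keeps E2 and E6 in nearly equal numbers. The other is that episomes are masking an E2-deleted integrant, but that fits poorly at low viral load, since one deleted copy among four would already give 0.75. Consider it mainly for your higher-copy cases, or where the junction is present in only a minority of cells.

The quickest way to separate these is with the capture data you already have. Align to the HPV16 reference, plot depth for each tumor, and mark the breakpoints and both qPCR amplicons. A gap in coverage that spares both amplicons confirms the first explanation. Complete coverage, with junction depth comparable to one viral copy out of a few, suggests a tandem array, although short reads cannot exclude accompanying episomes. Junction reads that are scarce relative to viral depth point to excess episomes or a subclone. Remember that a linear reference can create a false break where its ends meet.

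Confirm a few junctions by PCR and Sanger sequencing. If you need to know whether episomes are also present, use exonuclease V digestion followed by qPCR on gently extracted DNA, with SiHa and a plasmid as controls. Southern blotting or long reads can resolve anything still ambiguous.

For future qPCR on well-preserved, single-genotype samples, tile E1 through L1 with five similarly sized amplicons of 1 to 2 kb, so that a break almost anywhere there interrupts one. Run each with a longer extension and its own standard curve, divide by E6/E7, and take the lowest ratio. Below about 0.9 suggests integration, but check that cutoff with intact controls, since fragmentation also lowers it. Try it on your sequenced tumors first. Tandem arrays and excess episomes can still hide integration.

I would report the eleven as "integrated, E2 target retained" and the other fourteen as "no integration detected," provided their coverage was adequate. The kit's integrated calls can stand.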